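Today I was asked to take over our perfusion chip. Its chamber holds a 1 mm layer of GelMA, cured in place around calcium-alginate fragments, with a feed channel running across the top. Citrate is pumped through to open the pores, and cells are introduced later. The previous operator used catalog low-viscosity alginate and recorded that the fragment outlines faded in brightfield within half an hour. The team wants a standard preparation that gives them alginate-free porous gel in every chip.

The usual approach is to flush until the particles disappear, but that confuses dissolving them with removing them. Citrate extracts calcium and leaves the chains intact. Flow refreshes the gel surface, yet buried chains must still diffuse through GelMA to reach it. Low-viscosity alginate may be about 170 kDa, long enough to remain after two days. Above all, I need shorter chains, around 16 kDa.

I'll start by holding a covered, stirred 20 mg/mL aqueous solution at 80 °C for three days. It then gets dialyzed against water and freeze-dried. I must order 3.5 kDa membrane, since a 12–14 kDa cutoff is too near the product's size, and allow 8–10 days of drying if I make 20 g.

To make fragments, I'll dissolve the product at 20 mg/mL, set it in 13 mg/mL calcium chloride, blend for 30 seconds and centrifuge gently for five minutes, keeping the pellet. That goes into 10% w/v GelMA with LAP, at 16 g of wet fragments per gram of dry GelMA. I'll fill the chamber to 1 mm, cool it at 5 °C for 15 minutes and deliver 10 mW/cm² at 365 nm for ten minutes. The cell-free chip then gets 55 mM sodium citrate in PBS for 48 hours at 37 °C, followed by a thorough rinse.

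I can't assume that is long enough. Outcomes elsewhere are inconsistent, and my layer has only one exposed face. I'll build test chips with fluorescein-tagged alginate, including an unheated control, and image before and after flushing, especially at the center and the chamber floor. If the short chains persist, I'll flush longer and check their size by gel permeation chromatography.

Softness can't substitute for those images, because half-cleared gels are soft too. Pore connectivity needs its own test, and I'll tell the team that imaging cannot guarantee zero alginate.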